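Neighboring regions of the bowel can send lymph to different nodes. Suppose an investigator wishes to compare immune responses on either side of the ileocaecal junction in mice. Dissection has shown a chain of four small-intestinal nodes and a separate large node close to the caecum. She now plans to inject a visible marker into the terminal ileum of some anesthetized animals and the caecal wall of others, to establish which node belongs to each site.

Her success depends chiefly on the marker. She should place 10 µl of black Chinese calligraphy ink under the serosa while watching the nodes. The deposit remains confined, and the draining node darkens within seconds. India ink and graphite look similar but show no drainage, whereas 2% Evans blue or Chicago blue travels so broadly that adjacent territories blur.

Because this distinction rests on visual observation of single brands, AMI in the case of calligraphy ink, she should first verify that her supply gives a compact ileal spot and colors a vessel and node within a minute.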